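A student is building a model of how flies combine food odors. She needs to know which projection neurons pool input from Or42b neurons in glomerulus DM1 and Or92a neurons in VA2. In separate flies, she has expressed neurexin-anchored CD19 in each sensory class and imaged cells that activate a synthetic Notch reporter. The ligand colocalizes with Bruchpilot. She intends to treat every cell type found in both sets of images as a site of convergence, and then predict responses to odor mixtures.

A synthetic Notch receptor responds to ligand on a touching membrane, whether or not a synapse is present. Shared labeling therefore suggests convergence only if the ligand spares non-partners.

**Question 1. Can she build the model from these images?**

She cannot yet. Neurexin-anchored ligand can activate projection neurons belonging to other glomeruli despite good overlap with Bruchpilot, most likely because some remains outside synapses. A cell that merely brushes both sets of axons could enter her model as an integrator. Appearance is a poor guide in either direction, as syndecan-anchored ligand can be selective while also lying along axons.

**Question 2. How should she select a ligand?**

She should judge it on cells that ought to stay dark. The first designs to try put CD19's extracellular domain after neuronal synaptobrevin's transmembrane segment or at the amino end of syndecan, with neuroligin's intracellular domain on the receptor. She should drive each ligand in one sensory class at a time. Receptor belongs only in projection neurons, covering many glomeruli, and a membrane-bound reporter will let her follow dendrites without interference from local interneurons.

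She then counts labeled uniglomerular neurons whose dendrites fall outside the donor glomerulus. Exceeding the driverless background disqualifies the ligand. Multiglomerular neurons, which include her possible integrators, are scored separately. Experience varies between labs and covers few glomeruli, so she must verify both fusions in DM1 and VA2.

**Question 3. Once a ligand passes, what goes into the model?**

Missed partners would hide convergence, so she first compares labeled cells with known counts and stains for tagged receptor wherever cells are absent. She next compares one ligand copy with two, repeating the non-partner count, because detection of multiglomerular cells can depend strongly on dose. Finally, she reports the fraction of hemispheres showing each partner for both fusions and both donors. Types labeled from both donors enter as candidate integrators, to be confirmed by electron microscopy or paired recordings.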